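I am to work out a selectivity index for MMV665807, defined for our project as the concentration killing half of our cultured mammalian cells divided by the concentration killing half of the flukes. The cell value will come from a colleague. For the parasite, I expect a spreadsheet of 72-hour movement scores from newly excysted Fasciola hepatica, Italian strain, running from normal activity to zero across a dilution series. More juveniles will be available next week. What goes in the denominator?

My denominator must be a lethal concentration, and that spreadsheet can only give me the concentration that halves movement. In cultured juveniles of this strain, MMV665807 leaves most staining alive after three motionless days, even at about a thousand times the movement-halving concentration. Substituting that value would hugely flatter the index.

So I'll repeat the series with solvent wells and a killed control, trying 40 µM triclabendazole for 72 hours first. Straight after scoring movement, I'll give the flukes three washes in phosphate-buffered saline at 37°C. Each well then gets 60 µL containing 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide, for 20 minutes in the dark at 37°C.

Green-only means viable and red-only means dead, with doubtful animals tallied apart. I need green solvent controls and red killed controls before fitting anything, and only deaths above the solvent level across replicates count.

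If killing never reaches half, I'll give the lethal concentration as above my top dose and the index as an upper bound. Meanwhile, I'm labelling the spreadsheet "motility inhibition" and leaving the index uncalculated.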